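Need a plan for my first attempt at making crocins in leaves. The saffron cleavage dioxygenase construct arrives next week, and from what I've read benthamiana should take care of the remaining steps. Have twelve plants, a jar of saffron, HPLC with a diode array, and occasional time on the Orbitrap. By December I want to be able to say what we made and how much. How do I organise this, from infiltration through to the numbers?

Use the diode array for amounts and the Orbitrap for identities. Benthamiana can supply the downstream steps, provided your construct is CsCCD2L or an equivalent with plastid targeting, though expect a different crocin mixture from saffron.

1. This week, develop the separation using saffron extracted in 50% methanol. Try C18 with 10 to 90% acetonitrile over 25 minutes, with 0.1% formic acid, reading at 440 nm. Order a crocin standard of stated purity and sow more plants.
2. Pilot on four plants, infiltrating the construct at OD600 0.5 plus P19 at 0.1, with empty vector plus P19 on matched leaves. Harvest on days four, six and eight.
3. Use the other eight at the best time, counting each plant as one replicate.
4. Freeze-dry, grind and extract 20 mg twice with 0.5 mL of cold 50% methanol. Use amber vials and run promptly, because crocins isomerise in light. Spike control tissue to check recovery.
5. Confirm new peaks against saffron by retention, absorbance spectrum, accurate mass and hexose losses. Host enzymes may put the same sugars in different positions without changing the mass, so report any peak that doesn't coelute with a saffron crocin by composition, such as "crocetin dihexoside".
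6. Quantify with a six-point curve, reporting micrograms per gram dry weight as equivalents of your standard, then repeat on fresh plants.

If you see little product, check expression and look for free crocetin. Accumulating crocetin calls for a glucosyltransferase such as UGT74AD1, while its absence suggests boosting zeaxanthin with phytoene synthase and carotene hydroxylase.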